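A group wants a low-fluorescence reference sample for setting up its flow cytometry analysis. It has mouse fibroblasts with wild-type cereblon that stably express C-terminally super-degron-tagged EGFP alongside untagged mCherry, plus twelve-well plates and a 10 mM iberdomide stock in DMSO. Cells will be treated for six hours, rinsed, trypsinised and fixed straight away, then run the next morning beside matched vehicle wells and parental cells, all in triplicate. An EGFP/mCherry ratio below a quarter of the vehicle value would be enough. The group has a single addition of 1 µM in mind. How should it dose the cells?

Mouse and human cereblon are not interchangeable, and that is the first thing I weigh. The mouse protein has an isoleucine in place of a human valine, which hinders recruitment of many targets by thalidomide-type drugs. With lenalidomide and a natural zinc-finger degron, I would expect trouble. Here, though, iberdomide binds cereblon much more tightly, and the tag has been engineered for efficient recruitment. Both favour useful degradation despite the poorer interface. Incomplete loss remains a risk, but the group only needs to get below a quarter of the vehicle ratio, and the planned run measures exactly that. A pilot would largely duplicate it, while introducing humanised cereblon would cost weeks.

Next I consider whether the signal will hold steady over time. Drug loss and reporter recovery could matter over days, but six hours gives little reason to replenish the medium. Existing EGFP is actively destroyed along with its tag, so its usual long half-life is no obstacle. Living cells could rebuild the signal after washout, but immediate fixation prevents that overnight.

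Cells will also differ in expression, and fixation can affect the two fluorophores unequally. Untagged mCherry provides an internal reference, identically handled vehicle wells account for fixation, and parental cells show the autofluorescence floor. I see nothing missing there.

That leaves the pipetting. A well holding 1 mL would need only 0.1 µL of stock, so it is easier to prepare one batch for the triplicate. Adding 1 µL of the 10 mM stock to 10 mL of warm medium gives 1 µM iberdomide in 0.01% DMSO, a negligible solvent load.

The group should dose once at 1 µM, as intended, replacing the medium with 1 mL of that mixture per well and giving vehicle wells 0.01% DMSO, then harvest and fix at six hours.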